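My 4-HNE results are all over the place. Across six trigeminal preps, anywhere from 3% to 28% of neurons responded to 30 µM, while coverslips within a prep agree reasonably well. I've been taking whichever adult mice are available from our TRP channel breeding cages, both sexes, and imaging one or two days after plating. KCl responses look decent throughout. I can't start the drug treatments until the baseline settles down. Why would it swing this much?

My best bet is that your mice differ in genotype. 4-HNE acts through TRPA1, and TRP breeding cages may contain Trpa1 wildtypes, heterozygotes and nulls, including double knockouts. That would explain agreement within preps and large swings between them, with normal KCl responses throughout. Match the six preps to their animal records and genotype any saved tissue. Nulls near 3% and wildtypes near 28% would largely settle it. Check Trpv1 too, since deleting it can weaken some TRPA1 responses even when high-dose mustard oil still works. That varies between labs and agonists and may not hold for 4-HNE in trigeminal neurons, so if your low preps were Trpv1 nulls, test one beside a wildtype using the same aliquot.

The next suspect is the 4-HNE, which deteriorates with storage and reacts with proteins and amines. Since 30 µM is not saturating, modest losses can change the responder count considerably. Keep single-use aliquots at −80 °C, dilute immediately before use in buffer without serum, BSA or Tris, and apply for a fixed two to three minutes, as responses can be slow.

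Time in culture can also shift TRPA1 expression, so standardise on 18 to 24 hours with the same NGF concentration. Sex is unlikely to explain a ninefold range.

For the next three preps, use mice of similar age confirmed wildtype for every allele in the colony, and follow 4-HNE with 100 µM mustard oil, then KCl. If only 4-HNE varies, replace the stock. If both agonists vary together, look at dissociation and culture conditions. Once the low outliers disappear, start the treatments with vehicle and drug coverslips in every prep, so that each mouse serves as its own control.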